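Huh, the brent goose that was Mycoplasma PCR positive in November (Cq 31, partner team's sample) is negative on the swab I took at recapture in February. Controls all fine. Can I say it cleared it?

Not yet, because one negative swab can't distinguish clearance from low or intermittent shedding, and Cq 31 is a fairly modest signal. I'd report it as "PCR positive in November, not detected in February", giving the swab sites. To get further:

1. Check that both teams swabbed the same site and used comparable assays. Healthy wild geese tend to carry mycoplasmas in the cloaca, and brent probably do too, so if yours was a throat swab, the negative says little and you need a cloacal one.
2. Retest your extract in triplicate, neat and diluted 1:10, with a host DNA control if you haven't run one, to catch low load, inhibition or poor swabbing.
3. Run their November extract in your assay and sequence the product, to confirm that it was real and that you can detect it.

If those hold up, "consistent with clearance" is fair. A firmer claim needs two or three further negatives from both sites, weeks apart.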